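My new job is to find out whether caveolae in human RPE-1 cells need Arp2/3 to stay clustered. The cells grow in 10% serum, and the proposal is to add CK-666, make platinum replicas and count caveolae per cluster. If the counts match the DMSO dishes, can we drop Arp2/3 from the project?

That 10% serum matters: plenty of branched actin can survive CK-666 there, so matching counts wouldn't exclude Arp2/3. I'll use 0.1% serum for about 18 hours, then 200 µM drug for 4 hours, still in 0.1%, and starve my DMSO dishes equally. This clears branches from most clathrin lattices in PtK2, U2OS and HeLa, but isn't established for RPE-1 caveolae. I'll therefore score the fraction of caveolae touching branched actin in both groups. Arp2/3 stays on our list unless clusters persist with those networks largely gone.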